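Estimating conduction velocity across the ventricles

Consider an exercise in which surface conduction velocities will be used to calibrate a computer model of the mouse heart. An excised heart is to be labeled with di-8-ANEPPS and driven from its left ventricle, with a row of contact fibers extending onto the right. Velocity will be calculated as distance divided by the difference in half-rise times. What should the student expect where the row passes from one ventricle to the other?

Examine the upstrokes and retime every channel at its Savitzky–Golay derivative peak before calculating velocity. Right ventricular signals often have a second, slower phase, and their half-rise times then average about 2 ms late. A true 2 ms transit onto such a site could read as 4 ms, halving the apparent velocity.

Derivative timing leaves about 1 ms of error, so present velocities from both timings. Where the slowing coincides with two-phase signals, build it into the model only after unipolar electrograms, timed at their steepest fall, confirm it.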